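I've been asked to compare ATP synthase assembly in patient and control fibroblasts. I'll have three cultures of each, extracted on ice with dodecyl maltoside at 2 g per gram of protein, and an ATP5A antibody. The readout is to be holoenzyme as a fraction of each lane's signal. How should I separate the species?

Uneven loading is the obvious worry, but a within-lane fraction largely cancels it. More troubling is that I need a complex to hold together while I separate it. Handling can remove a vulnerable component, which then seems never to have been there. Protease used to let antibodies into schistosome larvae can similarly erase nerve staining, probably by digesting the targets.

My habitual choice would be blue-native PAGE, but its Coomassie can pull F1 off Fo. I'd count the fragment as an intermediate and underestimate assembly, perhaps more in the patient. Detergent controls wouldn't tell me, since all would contain dye.

So I'll start with high-resolution clear-native PAGE: Ponceau S in the samples, 5–10 µg per lane, a 3–12% gel at 4°C, and 0.05% deoxycholate plus 0.02% dodecyl maltoside in the cathode buffer. With Coomassie excluded throughout, my healthy controls should show little or no free F1.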